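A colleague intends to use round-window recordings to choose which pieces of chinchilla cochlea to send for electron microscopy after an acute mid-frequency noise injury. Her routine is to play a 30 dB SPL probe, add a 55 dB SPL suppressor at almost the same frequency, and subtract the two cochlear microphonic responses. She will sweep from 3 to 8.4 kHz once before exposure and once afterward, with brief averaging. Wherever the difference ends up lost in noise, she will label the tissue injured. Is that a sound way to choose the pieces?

The suppressor sits almost on top of the probe, so the difference she relies on will be small before any injury. In a healthy chinchilla, this residual is about 18 dB below the response to a 4-kHz probe alone. With brief averaging it may start near the noise, and she could end up sectioning tissue whose only fault was a poor recording. Close spacing does register broad mid-frequency damage, but only where the baseline clears noise.

Placing the suppressor at 2.1 times the probe frequency gives about 10 dB more signal with that probe. It does not enlarge the drop caused by injury, but it leaves more room to measure it. I would revise her plan as follows.

First, she should treat her list of target frequencies as suppressor frequencies, because the residual reflects function near the suppressor's place. Dividing each by 2.1 gives the probe, so targets of 4.2, 6.3 and 8.4 kHz take probes of 2, 3 and 4 kHz. Her levels can stay, with each tone coming from its own speaker.

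Next, she should record each condition twice and subtract the probe-frequency responses as vectors. Half the difference between the repeated residuals estimates noise. Before exposure, each residual should exceed that noise by more than 6 dB. Where it does not, she should improve the electrode contact or average longer, since a louder suppressor may blur the location.

After exposure, she should repeat the same sweep and plot the change from baseline against suppressor frequency. This matters most for the dissection. Plotting against the probe would send her to tissue about an octave too far toward the apex.

The approach locates acute mid-frequency trauma in chinchillas, although it is not established for more apical damage. She should adopt the wider spacing and choose pieces at the suppressor frequencies where a reliable baseline has clearly fallen.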